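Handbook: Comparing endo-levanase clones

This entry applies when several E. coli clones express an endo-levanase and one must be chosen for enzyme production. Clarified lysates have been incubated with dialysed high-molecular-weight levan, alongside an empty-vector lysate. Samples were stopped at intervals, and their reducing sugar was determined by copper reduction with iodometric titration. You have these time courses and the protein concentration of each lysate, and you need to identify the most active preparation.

The natural first move is to choose the lysate that releases reducing sugar fastest per milligram of protein, and that is correct here. Levanase results can mislead when activity is judged by the clearing of unstained levan agar, because partial digestion can make the agar cloudier. These data come from a titration of reducing ends, which does not depend on light scattering, so analyse them as usual.

1. Convert the titres to micromoles using fructose standards, so that all samples share a scale.
2. Subtract the time-zero value and any change in the empty-vector reaction, because substrate and lysate can contribute background.
3. Fit a line to the early, linear part of each time course, because the reaction slows as suitable substrate runs out. Repeat with diluted lysate if there is no linear stretch.
4. Divide each slope by the milligrams of protein used, so that a more concentrated extract gains no advantage.
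5. Select the highest specific activity and repeat from an independent culture, because expression varies between batches.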